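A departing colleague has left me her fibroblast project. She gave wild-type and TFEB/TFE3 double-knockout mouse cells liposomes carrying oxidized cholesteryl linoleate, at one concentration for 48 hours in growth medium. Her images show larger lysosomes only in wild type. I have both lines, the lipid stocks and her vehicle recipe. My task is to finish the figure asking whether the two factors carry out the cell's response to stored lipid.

I should measure uptake first, then dose each line to reach the same internal load. These knockouts can take in less despite being fed, with weaker dextran accumulation and no detectable cholesterol increase from liposomes. Their unchanged lysosomes might just be empty of our lipid. The evidence is limited, other labs' results vary, and load matching is a reasoned remedy that still needs testing, so I will verify the deficit here.

1. I will run a grid of doses and times with matched vehicle, adding higher doses for the knockout. Early points matter because later content also reflects retention.
2. I will wash the cells and quantify the lipid or total cholesterol. Load equals treated content per milligram of protein minus vehicle content per milligram. Imaging labeled cargo will show whether it reaches lysosomes. Albumin uptake and receptor abundance are unreliable substitutes.
3. In parallel, I will give a short pulse of dextran bearing a pH-insensitive dye. Shared settings must leave wild type unsaturated and knockouts above background.
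4. The decisive step is choosing pairs of concentrations that give equal loads, ideally at three levels. I will hold duration fixed if possible, since it also shapes the response. Every dose needs a vehicle toxicity check, and her equal-dose comparison stays in to show the total effect.
5. I will remeasure load in the final experiment and fit lysosome area = genotype + load + genotype × load where loads overlap. One curve suggests delivery accounts for her images. Two curves support a downstream role.
6. If the knockouts never catch up, I will call that role unresolved and try another delivery route, or load cells before acutely depleting the factors.
7. Finally, I will look for nuclear translocation and target gene induction in wild type. Their absence would weaken mediation. Rescue alone cannot settle it, because restoring the genes might merely restore uptake.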